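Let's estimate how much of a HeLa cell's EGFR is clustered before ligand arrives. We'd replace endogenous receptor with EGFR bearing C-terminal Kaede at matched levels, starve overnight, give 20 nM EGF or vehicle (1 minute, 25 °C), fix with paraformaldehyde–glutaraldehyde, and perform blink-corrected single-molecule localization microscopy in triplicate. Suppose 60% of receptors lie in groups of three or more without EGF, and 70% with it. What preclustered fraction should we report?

At face value, we would report 60% preclustered, with EGF adding ten percentage points. However, Kaede is an obligate tetramer, and we have attached it to every receptor. Confined together in a membrane, the tags can readily assemble receptors into groups of four, which is exactly what our threshold counts. Matched expression does not prevent this, and blink correction cannot remove it because the molecules really are together. The tag could account for most of the baseline and leave EGF little room to increase it. We therefore cannot report a native preclustered fraction from these data. We should repeat with monomeric mEos3.2, alongside a monomeric membrane protein carrying the same tag.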